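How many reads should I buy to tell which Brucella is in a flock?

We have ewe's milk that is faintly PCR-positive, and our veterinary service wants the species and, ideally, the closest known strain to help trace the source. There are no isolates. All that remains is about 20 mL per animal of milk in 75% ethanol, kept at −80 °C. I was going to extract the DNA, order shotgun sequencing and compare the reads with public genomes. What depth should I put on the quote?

**Best answer**

Remove the sheep DNA before you make libraries. A total extract will typically be over 95% host, and even a deep run may leave too few Brucella reads to type. You might expect ethanol to damage the bacteria so badly that the depletion nuclease destroys their DNA too. However, depletion can still work on such milk, and can raise the target's share tenfold or much more.

Get your depth from a small pilot. Process split samples with and without depletion, together with unspiked negative milk and milk spiked before preservation. Have an authorized laboratory handle the Brucella material. Support for ethanol tolerance is limited to one spiked species and one kit, and losses relative to fresh milk are unknown.

1. Thaw and mix the sample, and take 4 mL, equivalent to 1 mL of milk.
2. Spin at 16,000 × g, remove the liquid completely and resuspend in 200 µL of PBS.
3. Finish the HostZERO host depletion, and only then bead beat for 3 minutes at 50 Hz in a precooled mill. Purify as the kit directs.
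4. Prepare TruSeq Nano libraries, using a fixed 50 µL of any extract below 2 ng/µL. Low yields are normal.
5. Run Kraken2 and verify the Brucella hits with BLAST.
6. Stay with depletion if target reads per million increase and stand well above the negative milk.

Include a sequenced blank for every kit, since an apparent rise in families such as Pseudomonadaceae may come from reagents.

Now calculate your order: depth in millions = target reads needed ÷ pilot reads per million. Allow roughly 1,000 Brucella reads for the species and 4,000 for the strain. If your pilot gave 50 per million, you would need 20 million or 80 million reads, respectively.

Finally, map the target reads to candidate genomes and pick the one with the fewest SNPs per covered base. Prefer this to Mash Screen here, and report the match as that strain or a close relative.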